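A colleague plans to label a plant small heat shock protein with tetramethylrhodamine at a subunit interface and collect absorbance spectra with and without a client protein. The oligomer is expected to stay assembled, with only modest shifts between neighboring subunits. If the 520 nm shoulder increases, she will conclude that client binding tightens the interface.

That conclusion needs other evidence. In a detergent-solubilized KcsA variant heavily labeled at its gate, this dye-dimer shoulder increases as acid drives the sites apart. The same behavior isn't established for her chaperone, but dyes within reach in both states could stack more or less. She should compare fluorescence anisotropy at about 0.5 and 0.05 dyes per subunit, checking that lifetimes stay unchanged. Closer dyes exchange more energy, so tightening would enlarge the extra depolarization from heavy labeling. Keep the spectra to flag a state change, and let that comparison decide direction.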